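Ultrafiltration is meant to collect the small peptides in wound fluid while holding back large proteins. With urea as the only additive, however, the filtrate gives a misleadingly sparse profile, probably because peptides cling to those proteins or to the membrane.

A clearing spin is meant to remove debris from ground-up worms. Without detergent, it also removes membrane-bound protein, sometimes more in one genotype, so relocation resembles disappearance. In both procedures, part of the answer leaves with the waste.

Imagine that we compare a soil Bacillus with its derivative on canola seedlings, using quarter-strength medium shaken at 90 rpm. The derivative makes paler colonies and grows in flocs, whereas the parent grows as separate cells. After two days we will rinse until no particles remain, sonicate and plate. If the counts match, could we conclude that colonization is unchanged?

We have a purification step, and two samples that may respond differently to it. Our rinse liquid is the retained protein or the pellet, the fraction nobody examines. An aggregating strain can pile up biofilm thicker than the root and lose most of it there. Equal counts could therefore conceal a substantial advantage for the derivative.

All you could claim is equal numbers after rinsing. To go further, stop chasing the flocs away. Dip twice, slowly, and photograph extra roots beforehand and afterwards. Then ask each strain to colonize something new. Put six colonized seedlings per strain into fresh medium with sterile neighbours, add no bacteria, and plate the neighbours' roots after 48 hours. If the derivative loses much biomass on dipping yet spreads better, give that result priority over the tied counts.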